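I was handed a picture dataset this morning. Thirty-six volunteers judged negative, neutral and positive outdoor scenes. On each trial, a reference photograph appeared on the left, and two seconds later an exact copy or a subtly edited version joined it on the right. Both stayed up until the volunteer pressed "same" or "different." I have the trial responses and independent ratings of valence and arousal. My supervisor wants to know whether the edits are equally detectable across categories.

Rejecting a look-alike is ambiguous when the original has to be retrieved from memory. The person may have noticed the edit, or the original may never have come to mind. In that kind of test I would want old, similar and new options, and I would subtract the rate of "similar" responses to unrelated pictures from the rate for look-alikes. Scoring rejections could put the emotional categories in the opposite order.

Here, though, the reference stayed on screen until the response. Nobody had to retrieve it, so a forgotten original cannot be producing "different" answers. The two choices suit the question, and I can do the ordinary analysis.

1. I'll confirm that every category has both edited and identical pairs, and count missing responses.
2. For each volunteer and category, I'll calculate hits as P(different | edited) and false alarms as P(different | identical). I need both because some scenes may invite "different" whether or not anything changed.
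3. I'll take hits minus false alarms as the detection score and report the two rates beside it. If response tendencies vary much across categories, I'll check the conclusion with a signal detection model suited to same/different judgments.
4. I'll compare the three scores in a repeated-measures analysis and give confidence intervals for the differences. A nonsignificant result alone won't establish equal detectability, so I'll agree with my supervisor beforehand on how large a gap would matter.
5. I'll look for ceiling performance and for individual edits that almost everyone missed. Either could distort the category comparison.
6. Before attributing a gap to valence, I'll check the size of the edits and compare high- and low-arousal halves within each category, matched on valence ratings.

I'll describe the result as perceptual detection of edits with both pictures visible. The existing data are enough for that, and I see no reason to collect them again with a third key.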